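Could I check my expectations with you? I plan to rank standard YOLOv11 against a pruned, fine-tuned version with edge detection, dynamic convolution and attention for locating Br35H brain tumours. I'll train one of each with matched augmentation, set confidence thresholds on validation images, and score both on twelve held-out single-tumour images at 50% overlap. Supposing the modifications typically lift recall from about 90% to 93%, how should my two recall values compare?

Each held-out tumour passes through a model once and meets one of two fates. Either it receives a sufficiently confident box with at least 50% overlap, or it is missed. A tumour outlined somewhat better by the modified model counts exactly as before unless it crosses one of those thresholds. With twelve tumours, recall therefore moves in steps of 8.3 percentage points, through values such as 83.3%, 91.7% and 100%. A three-point difference cannot appear.

The expected counts are 10.8 and 11.2 detections, only about a third of a tumour apart. If the models missed tumours independently, a rough binomial calculation gives a 45% chance that the modified model leads, 30% that they tie and 25% that the standard model leads. In practice, a large, bright tumour is easy for both and a faint one is hard for both, which makes ties more common. In the extreme where the modified model finds everything the standard one does, plus another 3% of tumours, the chance that none of the twelve belongs to that extra group is about 69%.

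Chance in initialisation also matters with one training run each, since it could plausibly shift recall by a point or two. That is appreciable beside a three-point gain, but small beside the roughly eight-point sampling error of each recall value. Additional seeds scored on the same twelve images would not fix the problem.

The likeliest outcome is identical recall, usually 11/12 or 12/12, or a gap of one tumour that could run in either direction. Neither would rank the models. Resolving the expected gain needs roughly 500 to 1,000 tumours, depending on how often the models disagree, compared in pairs on the same images. Cross-validation over all annotated Br35H images, keeping duplicates and related slices together, is the practical route.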